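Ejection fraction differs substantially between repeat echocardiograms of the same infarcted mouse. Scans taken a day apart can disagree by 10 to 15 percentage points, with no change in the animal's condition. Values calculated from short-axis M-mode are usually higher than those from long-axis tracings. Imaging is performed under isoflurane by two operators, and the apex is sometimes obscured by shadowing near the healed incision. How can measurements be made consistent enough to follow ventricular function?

Stop using M-mode for ejection fraction in these mice. It extrapolates from one level, often through healthy muscle above the infarct, and so overestimates function. Trace a B-mode long axis containing both the true apex and aortic valve, ideally adding basal, middle and apical short-axis views for a modified Simpson's estimate.

The remaining scatter probably comes from foreshortening, followed by anesthetic depth. Remove hair completely, use plenty of warm, bubble-free gel, and tilt the platform or change rib spaces to look around the incision. Reject loops in which the apex is hidden. In future surgeries, keep the incision and clips away from the imaging window.

Maintain isoflurane at about 1 to 1.5%, core temperature at 37°C and heart rate around 450 to 550, scanning at a fixed time after induction. Average three to five beats between breaths, and keep the previous scan open to match the view.

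To locate the variation, have both operators scan five mice on consecutive days and trace all loops blind. Disagreement on identical loops indicates tracing, while disagreement between scans indicates positioning or physiology. Aim for repeats within about five points, preferably with one operator and one blinded reader. If the apex stays hidden, use fractional area change at fixed short-axis levels, or cine MRI for key time points.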